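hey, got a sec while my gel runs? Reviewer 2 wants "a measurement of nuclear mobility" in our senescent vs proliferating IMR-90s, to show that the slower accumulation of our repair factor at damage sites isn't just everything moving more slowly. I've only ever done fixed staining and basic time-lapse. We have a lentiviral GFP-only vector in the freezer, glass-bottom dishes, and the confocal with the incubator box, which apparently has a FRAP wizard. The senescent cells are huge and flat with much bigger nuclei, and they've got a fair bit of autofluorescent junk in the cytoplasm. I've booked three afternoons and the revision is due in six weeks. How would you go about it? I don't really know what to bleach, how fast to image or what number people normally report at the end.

FRAP of free GFP should answer this.

1. Transduce now, before inducing senescence if time allows, and include untransduced cells to check nuclear autofluorescence.
2. At 37 °C, bleach an identical 3 µm circle in both groups, avoiding nucleoli, for under 50 ms.
3. Crop tightly and image every 20 ms or faster at low power, taking 20 pre-bleach frames and five seconds of recovery.
4. Subtract background, correct for fading and normalise to pre-bleach. Report half-time and mobile fraction, remembering that smaller nuclei plateau lower because you bleach proportionally more GFP.
5. Measure 15 to 20 cells per group each afternoon, using independent cultures.

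Practise on a spare dish first, enlarging the spot if recovery is too fast. Similar half-times argue against general slowing, though GFP won't report on large complexes.

If they differ, fit a diffusion coefficient, modelling your actual bleach timing and nuclear outline. A small slow GFP pool can mimic general slowing. Its existence is disputed, so add one only if it removes a reproducible misfit, then compare the fast coefficient and slow fraction separately.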